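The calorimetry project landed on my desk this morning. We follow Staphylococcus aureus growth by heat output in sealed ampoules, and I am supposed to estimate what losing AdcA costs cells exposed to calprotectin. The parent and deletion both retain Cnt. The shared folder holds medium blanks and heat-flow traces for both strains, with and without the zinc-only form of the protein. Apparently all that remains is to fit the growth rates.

These traces arise from metabolism, which increases as cells obtain enough zinc to multiply. In the deletion, that supply depends on Cnt and its metallophore, staphylopine, which also binds other metals. Native calprotectin would withhold manganese and ferrous iron as well. Our ampoules left them available, probably making staphylopine a poorer zinc supplier. A slow mutant trace could therefore reflect a need for AdcA that the variant itself created, despite binding half as much zinc.

So I need new ampoules with wild-type protein, at doses from harmless to strongly inhibitory for the parent. I'll fix the background metals and avoid excess manganese. After subtracting blanks, I'll fit the early exponential rise, define R as the rate with protein over the rate without, and calculate 1 − R(mutant)/R(parent) at each dose.

The old traces get their own label, as growth with other metals available. The interference explanation rests on little direct evidence, and I cannot assume an effect size in sealed vessels. Running both proteins side by side will let me check.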